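Strong antibody binding to the F protein of refrigerated respiratory syncytial virus might suggest that the antigen is intact. Yet F spontaneously and irreversibly changes shape, and within days little of the original form may remain. An antibody that recognises both shapes conceals the loss.

Antigen-coated assay beads can mislead in a related way. Over weeks at 4°C, the same serum may give stronger readings on some beads and weaker ones on others, probably because the coatings deteriorate. In each case the material is still present, but storage has altered the property being measured.

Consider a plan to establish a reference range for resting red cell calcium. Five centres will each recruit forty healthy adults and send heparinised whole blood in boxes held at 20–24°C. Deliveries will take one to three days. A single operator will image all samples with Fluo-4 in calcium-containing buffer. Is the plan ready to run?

The boxes hold metabolising cells, and their arriving whole proves as little as the persistence of total F. Warm red cells deplete their glucose and ATP, which probably compromises calcium extrusion. Whereas bead signals move either way, this drift tends upward. The range could be too high and, with unequal journeys, too wide, so that truly abnormal patients would later fall inside it.

Viral antigen can be fixed and beads frozen, but this assay needs living cells. Collect into citrate-phosphate-dextrose-adenine (CPDA), filling each tube to its nominal volume, and ship at 4°C, separated from cold packs. Plain citrate lacks the fuel and is no substitute. Wash and load in buffer with glucose and calcium, and read after the signal has levelled off. Experience differs among laboratories, so pilot the procedure before recruiting. Measure blood fresh and after 24, 48 and 72 hours with intermittent shaking, and set the delivery deadline by each donor's drift from the fresh value.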